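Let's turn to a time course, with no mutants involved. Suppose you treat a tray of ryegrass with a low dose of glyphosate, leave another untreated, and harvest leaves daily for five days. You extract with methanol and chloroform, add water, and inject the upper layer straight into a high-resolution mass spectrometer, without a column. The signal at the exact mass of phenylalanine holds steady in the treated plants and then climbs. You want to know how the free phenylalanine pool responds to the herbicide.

Before you explain that curve, ask what else could end up in it. Glyphosate can raise arogenate, the immediate precursor of phenylalanine, and arogenate gets counted as phenylalanine twice over. About half converts during an unbuffered extraction. Some of the survivor then converts inside the spectrometer. If arogenate changes with time, so does your error, and subtracting the untreated control won't remove it. Nor will better mass resolution, because the ions are identical.

First, then, protect the sample. Give 30 to 40 milligrams of frozen powder an hour on ice in 400 microlitres of two-to-one methanol:chloroform, with 25 micromolar norvaline. Spin for five minutes at 20,000 g and four degrees. To 175 microlitres of supernatant, add 75 of chloroform and 135 of cold one percent 2-amino-2-methyl-1-propanol at pH 10. Underline that pH, because it cuts conversion to a few percent. Vortex for five minutes, spin again, and freeze-dry up to 250 microlitres of the top layer. Bring it back in 100 microlitres of 80 percent methanol with one millimolar sodium hydroxide, so that it stays alkaline.

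Second, you need a column. Use zwitterionic HILIC and an acetonitrile/water gradient with five millimolar ammonium acetate and 0.2 percent acetic acid. In negative mode, look for two peaks at m/z 164.071. The one that lines up with your standard is phenylalanine. The later one is arogenate, and it gives a much more sensitive readout than the intact arogenate ion. Plot them separately against time.

Third, check your own material. The size of this bias is known only roughly, from Arabidopsis, and in ryegrass it could be small. At each harvest, take another aliquot through with water and no hydroxide. If phenylalanine goes up while arogenate goes down, you are watching conversion. Draw your conclusions about the herbicide from the alkaline series.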